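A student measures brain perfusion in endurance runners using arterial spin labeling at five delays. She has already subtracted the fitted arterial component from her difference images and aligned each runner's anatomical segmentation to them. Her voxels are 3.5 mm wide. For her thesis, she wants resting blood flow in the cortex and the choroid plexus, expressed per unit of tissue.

**Why would separating only gray and white matter mislead her?**

Cerebrospinal fluid (CSF) holds labeled water too, reaching about a tenth of gray matter's signal at ordinary timings. Leaving it out pushes that signal into neighboring tissue, adding roughly 10% in cortex and 30% in the plexus. These sizes are provisional and partly arterial, so she should compare fits with and without CSF.

**What should she calculate?**

For every delay and 5×5 patch, she builds a 25×3 matrix P of gray, white and CSF fractions, checking that the plexus counts as gray. With the difference signals in a vector y, the pure signals are m = (PᵀP)⁻¹Pᵀy. She then fits the Buxton kinetic model to the gray coefficient across delays, disregarding the CSF coefficient in patches with little fluid.

**Her CSF coefficient peaks early and fades quickly. Do runners have rapid blood–CSF exchange?**

She cannot tell. True CSF signal accumulates slowly, so this shape points to leftover arterial signal. Studying exchange requires echo times of about 1.3–1.8 s.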